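A process driven past its optimum makes less of what is wanted. Acetoacetate polymers crosslinked with 1,3-diaminopropane soften at a lower temperature when the linker is in large excess, probably because linkers attached at one end curl into rings instead of joining chains. Nitrogen content still looks correct.

Likewise, a water-attracting coating grown thick on a hydrogel implant can provoke more scarring than no coating, probably because it becomes rough. Yet it wets perfectly. In both cases, a convenient measurement conceals the cost of excess.

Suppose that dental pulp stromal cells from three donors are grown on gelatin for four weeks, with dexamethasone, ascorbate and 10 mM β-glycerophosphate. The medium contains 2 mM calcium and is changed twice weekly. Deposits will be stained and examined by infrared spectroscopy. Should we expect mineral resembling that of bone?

One building material is supplied generously, with no smaller dose for comparison, and surpluses tend to feed disordered products. Phosphate corresponds to the linker, and staining to the reassuring wetting test. We should suspect that heavy deposits will overstate bone formation.

Unlike the linker, this dose is also uncontrolled. In marrow stromal cultures, release from β-glycerophosphate varies with donor, culture age and feeding, and free phosphate shifts osteoblast markers. Reports are mixed, and pulp cells need their own titration. Begin by comparing the planned supplement with 3 mM sodium phosphate, pH 7.4. Wash the layers without phosphate, extract in acid, and assay calcium and phosphate colorimetrically. A molar ratio well below bone's 1.63 flags probable precipitation that infrared spectra can miss.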